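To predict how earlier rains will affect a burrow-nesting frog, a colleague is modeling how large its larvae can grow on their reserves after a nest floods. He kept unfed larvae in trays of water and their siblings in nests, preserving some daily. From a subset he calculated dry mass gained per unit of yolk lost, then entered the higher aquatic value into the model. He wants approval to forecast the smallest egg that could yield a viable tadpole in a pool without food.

Dry gain in a tray comes from yolk and from whatever a larva swallows. Apparently clean water can supply enough debris and microbes to fill a gut within two days, an opportunity that nest siblings lack. If this supplies a fraction f of the gain, the aquatic efficiency is too high by a factor of 1/(1 − f). The model would then promise viable tadpoles from eggs that are too small.

The forecast should wait until he has examined the remaining specimens from both treatments. He should photograph their undersides under a dissecting microscope, open opaque ones, and separately record yolk, foreign material and feces, taking nest larvae as the baseline. He can then recalculate tissue gain over yolk loss by clutch and treatment, using dry masses without gut contents and only ages before ingestion began.

If no such ages exist, he needs earlier samples, or a repeat with rinsed larvae, filtered water, frequently replaced trays and another gut check. How much incidental feeding adds to growth is unknown, so he cannot simply assume a value for f.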